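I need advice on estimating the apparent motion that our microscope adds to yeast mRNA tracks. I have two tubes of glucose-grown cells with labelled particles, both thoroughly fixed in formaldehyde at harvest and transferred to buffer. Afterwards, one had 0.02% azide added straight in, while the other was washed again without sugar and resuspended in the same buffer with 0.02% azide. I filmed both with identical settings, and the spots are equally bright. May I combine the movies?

Your cells were fixed before they met azide, so it acts only as a preservative. In living, glucose-grown yeast, direct dosing slows particles much more than dosing after a sugar-free wash, possibly through greater cytosolic acidification. Fixed cells have no metabolism or regulated pH to respond, so you can combine these movies as usual. Correct for stage drift, calculate the ensemble mean square displacement, and confirm that it is roughly flat. For two-dimensional tracks, the plateau equals 4σ², so the localisation error per axis is σ = √(plateau/4).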